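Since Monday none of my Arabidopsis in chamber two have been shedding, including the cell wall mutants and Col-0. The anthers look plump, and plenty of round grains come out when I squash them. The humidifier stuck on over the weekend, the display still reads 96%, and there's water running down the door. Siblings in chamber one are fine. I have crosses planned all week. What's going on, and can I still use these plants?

The humidity is almost certainly stopping the anthers from opening. Their walls have to dry to split and peel back, and at 96% they can't. With Col-0 affected, plenty of round pollen inside and healthy siblings next door, the plants should still be usable.

Get the humidifier switched off or repaired, empty standing water from the trays and bring the chamber back to about 50 to 60%, checking with a separate hygrometer because a wet sensor can misread. If that can't happen today, move the plants to chamber one. Newly opening flowers should shed within a day or two. Watch the cell wall mutants for wilting as the air dries, particularly any with weak xylem.

For this week's crosses:

- Use the chamber two plants as females now. Emasculate unopened buds as usual, and pollinate once the stigmas are receptive and free of condensation.
- Take pollen from chamber one wherever you have the right genotype, since that is the surest source.
- If you need a chamber two father, pick freshly opened flowers and leave them on dry paper in the lab for 30 to 60 minutes, or a little longer if needed. If the anthers open, you have both your pollen and confirmation of the cause.
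- If they stay shut, tease them open with a needle directly over the stigma. Do a few extra crosses, since round grains aren't necessarily viable, and avoid soaked flowers because wetting damages pollen.

Pistils should be visibly lengthening about three days after pollination. Leave a couple of emasculated buds unpollinated as a check on selfing, and repeat any failures with fresh flowers.

Expect a run of short or empty siliques from the flowers that opened in the wet. Mark that stretch of each stem with thread so nobody later scores it as a mutant fertility defect, and remove any soggy flowers before grey mould takes hold.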